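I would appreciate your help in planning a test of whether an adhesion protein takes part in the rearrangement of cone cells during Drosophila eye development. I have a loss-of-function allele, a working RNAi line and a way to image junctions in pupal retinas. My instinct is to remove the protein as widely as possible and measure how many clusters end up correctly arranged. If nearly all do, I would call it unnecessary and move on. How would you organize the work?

Widespread removal will tell you whether rearrangement can finish with every cell depleted. To judge whether the protein takes part, you also need clusters in which only some cells lack it.

In this retina, the two situations can give very different answers. The quartet tolerates Hibris knockdown in all its cells, but a sizeable minority of clusters fail when only the cells that break contact are targeted. Likewise, the exchange looks normal in animals entirely mutant for Roughest, yet usually fails when just the two surrounding pigment cells lose it. A uniform mutant lacks these interfaces between genotypes, however many animals you examine.

I would proceed as follows.

1. Produce mosaics with marked clones, either homozygous for your allele or expressing your RNAi.
2. Let the wild-type clusters in each retina set the clock, and score only after they have rearranged.
3. For each cluster, write down the outcome and which cells are affected, covering both primary pigment cells as well as the four cone cells.
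4. Sort by position, which is the step that deserves the most care. Distinguish the pair that breaks contact, the pair that makes contact and the surrounding pair, and separate cases with one affected member from those with two. Do not combine them into a single mosaic group. Only some clusters fail even in a sensitive class, and the insensitive classes would swamp them.
5. Calculate the defective fraction for each mixed class and set it against the fraction for clusters whose cone and primary pigment cells are all affected.

A higher fraction in a mixed class means that uniform loss was hiding an effect, although it would not prove that natural differences in the protein drive the movement. Set up the clone crosses alongside your original experiment, and pursue the protein if either shows a defect.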